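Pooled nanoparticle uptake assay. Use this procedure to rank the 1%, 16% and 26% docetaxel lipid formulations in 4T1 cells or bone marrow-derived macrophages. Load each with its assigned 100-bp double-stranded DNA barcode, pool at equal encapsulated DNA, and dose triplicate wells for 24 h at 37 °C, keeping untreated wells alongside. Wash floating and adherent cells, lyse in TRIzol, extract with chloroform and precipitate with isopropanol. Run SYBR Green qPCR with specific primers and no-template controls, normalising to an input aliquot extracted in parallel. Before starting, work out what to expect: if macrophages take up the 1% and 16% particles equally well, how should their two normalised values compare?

Let's write each normalised value as the fraction of that barcode held by the cells, multiplied by its recovery from cells over its recovery from input. Then we divide the 1% value by the 16% value and see what remains.

Extraction is the first concern. TRIzol is designed to keep RNA in the aqueous phase and send DNA towards the interphase and organic phase, so we may lose much of a 100-bp duplex. The loss may also differ between cell lysate and cell-free input, which makes absolute percentage uptake unreliable. But our two barcodes have the same length, share a tube, and are freed from their lipids by the phenol and chloroform. To distort their ratio, extraction would have to favour one sequence, and do so differently in cells and input. That effect should be small, provided enough DNA survives to amplify well above the untreated and no-template controls.

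Next we have docetaxel, which could alter uptake or detach cells over 24 hours. Because the particles are pooled, both formulations meet the same cells under the same total drug exposure, and we collect floating cells too. A general change in uptake moves both values together.

Finally, the primers may differ in efficiency. Normalising each barcode to its own input removes fixed differences in signal, although a mismatch compounds across the cycle gap between input and sample. Efficiencies of 95% and 100% over five cycles give roughly a 13% bias. Diluting the input towards the sample range keeps that minor.

So if macrophages take up the 1% and 16% particles equally well, we expect approximately equal normalised values, with a ratio near one within qPCR scatter. Both values may be low, but the shared losses cancel in the comparison, and the procedure is suitable for relative ranking.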